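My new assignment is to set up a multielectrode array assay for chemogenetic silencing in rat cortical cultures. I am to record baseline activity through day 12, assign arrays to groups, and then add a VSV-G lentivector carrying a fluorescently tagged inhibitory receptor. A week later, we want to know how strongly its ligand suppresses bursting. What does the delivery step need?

I need broad expression, and vector alone will leave many neurons this old without the receptor. Including hyaluronidase gets more of them transduced. I'll pair the vector with freshly dissolved bovine testicular Type I-S at 0, 10 or 30 U/mL for at least 48 hours. Those amounts don't detectably increase death by themselves, though stronger doses can. Their effect on firing is an open question, so a week later I'll compare ligand-free bursting, neuron counts and the fluorescent fraction. I'll keep the lowest helpful dose only if survival and bursting are unaffected.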